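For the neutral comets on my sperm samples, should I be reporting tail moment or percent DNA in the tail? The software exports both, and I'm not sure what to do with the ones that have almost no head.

Report percent DNA in the tail. It is easier to interpret and compare between labs, whereas tail moment depends on tail length and on which definition the software uses. Score 50 to 100 comets on each of two slides, blind, and use the mean of the slide medians as one value per sample.

Count the nearly headless comets, or hedgehogs, separately and report them as a percentage of all cells. Software often misplaces their heads, but silently dropping them underestimates damage. Set a rule beforehand, such as no definable head or over 80% tail DNA, and don't label them apoptotic on shape alone.

If they are also common in your healthy reference sample, check freezing, lysis and electrophoresis conditions before blaming the sperm.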